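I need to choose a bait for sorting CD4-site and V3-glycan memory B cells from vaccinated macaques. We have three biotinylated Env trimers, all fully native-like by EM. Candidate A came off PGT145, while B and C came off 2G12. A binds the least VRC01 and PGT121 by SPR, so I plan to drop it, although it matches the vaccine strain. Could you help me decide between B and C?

A trimer's binding profile reflects its purification as well as its sequence. Antibody columns enrich glycoforms that can differ at remote epitopes while looking equally native, and PGT145 can depress exactly the two signals you ranked on.

Keep A in contention, and test it, because that direction may not hold across strains. Split a harvest of A among PGT145, PGT151 and 2G12, size the products identically, and repeat SPR across the major epitopes at equal capture, without normalizing to any Env antibody. Compare all three candidates as 2G12 products, then choose the construct and column that best display your targets.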